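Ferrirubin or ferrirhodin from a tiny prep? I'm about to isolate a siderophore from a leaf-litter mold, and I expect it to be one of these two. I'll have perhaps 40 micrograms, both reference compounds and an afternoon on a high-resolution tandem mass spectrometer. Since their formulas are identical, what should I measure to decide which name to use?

Compare MS/MS spectra of the desferri forms. The metal complexes don't seem to give the telltale difference, and you're far short of the milligram or so that NMR takes.

Try a fraction first, as you can't count on good recovery. Heat it in water with 8-hydroxyquinoline (60 °C, 30 minutes), do five chloroform extractions, and run the aqueous layer through C18 HPLC. Prepare both references likewise, then fragment each [M+H]⁺ under identical conditions at around 100,000 resolving power.

Desferrirubin, the trans isomer, gives a big peak for loss of internal hydroxyornithine, 130.074 Da. Check the decimals, because acyl plus water is 130.063 Da. Desferrirhodin, the cis isomer, gives little of that peak and mostly a bare ladder of 112.052 Da acyl losses. You'll see acyl losses from trans too, so don't call cis from those alone.

The evidence comes from a single instrument, and behavior with mixed chains or isomer mixtures isn't established. If your references look clearly different and your sample matches one, use that name provisionally. If not, withhold the name and scale up for NMR.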